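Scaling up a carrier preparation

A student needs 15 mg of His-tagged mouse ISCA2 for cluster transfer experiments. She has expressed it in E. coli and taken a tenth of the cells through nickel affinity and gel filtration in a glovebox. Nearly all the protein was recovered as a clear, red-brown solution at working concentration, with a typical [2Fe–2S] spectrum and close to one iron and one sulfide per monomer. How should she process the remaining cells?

She should scale up in the glovebox with the same buffers. Purification in air deserves consideration when a carrier is untested or is lost anaerobically. His-tagged mouse ISCA1, for example, can precipitate without oxygen yet remain soluble and loaded in air, although laboratories' results are mixed and each construct needs checking.

Her pilot has supplied that check. The protein is soluble, recovery is good, and one iron and one sulfide per monomer correspond to a full cluster per dimer. Air offers her nothing. She should confirm the large batch's spectrum and loading, then run her transfers anaerobically as usual.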